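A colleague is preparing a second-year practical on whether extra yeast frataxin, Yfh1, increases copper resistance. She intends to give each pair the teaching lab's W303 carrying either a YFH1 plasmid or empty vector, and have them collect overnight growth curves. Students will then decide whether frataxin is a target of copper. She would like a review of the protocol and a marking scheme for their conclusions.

A marking scheme written straight from this plan would reward "no protection, therefore not a target", which is a faulty inference. Extra ferredoxin, Yah1, gives W303 no detectable copper protection, even though weakening it sensitizes W303. The same protein protects BY4741, where rescue depends on a Hap1 defect. If that defect acts by making mitochondria more vulnerable, frataxin might also show up better there, but the answer key should not promise it.

I suggest the following changes.

1. Clone YFH1 and YAH1 separately into pCM190. Put each plasmid, and the empty vector, into both W303 and BY4741.

2. Use hosts with intact antioxidant defenses. It is tempting to pick a sicker strain for a bigger classroom effect, but in BY4741 losing the methionine sulfoxide reductases eliminates Yah1 rescue, and losing SOD2 makes extra Yah1 harmful in copper.

3. Grow cells in yeast nitrogen base with 2% glucose and the required supplements, omitting uracil and doxycycline. Before term, find a copper nitrate dose that moderately slows each vector control. Expect about 0.6–1.1 mM for BY4741.

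4. Have students grow all six strains with and without copper, and compare each construct with the vector in the same host. Yah1 in BY4741 is their positive control.

5. Supply a W303 derivative with partly reduced frataxin function, alongside its parent. Use about 0.7–1 mM copper, which barely inhibits the parent, and express growth relative to each strain's untreated culture.

6. Ask what further evidence would establish a target. The answer is a measurement of damage to the protein, because pathway neighbors can also improve growth.

Award full marks for conclusions that name the host and weigh both backgrounds together with the weakened strain. Give no credit for excluding frataxin on the W303 overexpression curves alone.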